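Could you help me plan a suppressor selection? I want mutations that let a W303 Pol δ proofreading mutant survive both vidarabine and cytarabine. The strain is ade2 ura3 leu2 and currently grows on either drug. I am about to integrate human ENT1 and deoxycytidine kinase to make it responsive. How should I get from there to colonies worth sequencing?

Your only added kinase, DCK, handles vidarabine relatively poorly. If that drug is barely activated, ordinary cells could pass as suppressors. Replace ENT1 with human adenosine kinase (ADK), because the first phosphorylation is the main barrier and yeast imports enough drug on the right medium.

Integrate ADK and DCK together at LEU2, restoring leucine prototrophy, and repair ade2 and ura3 separately. Pour all selection plates with defined medium lacking thiamine, adenine, uracil and leucine. You cannot assume adequate uptake on rich plates.

Before selecting, titrate each drug from around 10–20 μM. Follow threefold spot dilutions for five days, including a kinase-free strain, and find a dose that stops your engineered mutant while sparing its engineered, proofreading-proficient parent. Confirm that it works at your plating density.

Then select from independent cultures and retest survivors on each drug. Losing drug activation is an easy route to resistance, so blot for both kinases and check the cassette sequence. Send survivors with intact, normally expressed kinases for genome sequencing.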